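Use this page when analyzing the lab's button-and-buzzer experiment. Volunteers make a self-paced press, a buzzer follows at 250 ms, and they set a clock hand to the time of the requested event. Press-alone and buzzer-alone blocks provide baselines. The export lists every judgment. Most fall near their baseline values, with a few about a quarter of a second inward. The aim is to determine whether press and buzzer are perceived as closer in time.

Those few distant judgments land where the other event occurred. They could be wrong-event reports or intermittent binding, which means cannot distinguish. One mistake in 25 mimics about 10 ms of binding per event.

1. Align all judgments to the press and discard none, because the tails carry the evidence.
2. Fix individual normal densities fA and fO from baseline means and variances (vA, vO), adding the buzzer's delay. These predict no effect.
3. Fit (1 − p)fA + p·fO for presses, swapping densities for buzzers, to capture mistakes with one p.
4. Fit a causal prior c to capture binding. For 100,000 simulated pairs, calculate the gap D, V = vA + vO + 100, and L, the Normal(0, V) density at D. Apply inward shifts D·vA/V and D·vO/V, using q = cL/[cL + (1 − c)/250] as either their probability or their weight.
5. Compare each volunteer's maximized fits by AIC, counting gaps under 2.5 as ties. Verify recovery by simulation, since rare responses give limited information.
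6. Report p, model counts, and results with and without mistake-favoring volunteers, as planned beforehand, so readers see what depends on them.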